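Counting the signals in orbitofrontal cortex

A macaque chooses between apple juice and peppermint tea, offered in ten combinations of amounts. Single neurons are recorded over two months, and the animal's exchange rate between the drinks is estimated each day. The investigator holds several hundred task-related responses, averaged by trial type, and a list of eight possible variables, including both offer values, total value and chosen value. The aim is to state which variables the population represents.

Decide the number of variables before ranking the sets. Using regression, admit variables while each accounts for at least a further 5% of responses. For every subset of that size, label responses by their nearest signed variable, and select the subset sharing the most adjusted mutual information with spherical k-means clusters.

The score's overall maximum is a conservative count, probably because correlated variables and daily preference changes fuse neighbouring clusters. Expect roughly two where four are supported. This estimate is thinly established, so test recovery on realistic simulations with known variables.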